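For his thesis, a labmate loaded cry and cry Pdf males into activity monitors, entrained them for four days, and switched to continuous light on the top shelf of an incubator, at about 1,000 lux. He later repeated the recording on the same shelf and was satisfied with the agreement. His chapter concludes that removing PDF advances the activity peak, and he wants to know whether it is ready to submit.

Both recordings used the same bright shelf. In flies missing CRY and PDF, brightness changes phase enough that an apparent advance can become a delay in dim light. The cry controls barely respond, so their stability offers no reassurance. He should run both genotypes at about 30, 300 and 1,000 lux and compare circular mean peak times on day two, before the mutant rhythm fades. A general advance requires an earlier peak at every level. Until then, he should write "peaked earlier at 1,000 lux" and add that dimmer light may reverse this.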